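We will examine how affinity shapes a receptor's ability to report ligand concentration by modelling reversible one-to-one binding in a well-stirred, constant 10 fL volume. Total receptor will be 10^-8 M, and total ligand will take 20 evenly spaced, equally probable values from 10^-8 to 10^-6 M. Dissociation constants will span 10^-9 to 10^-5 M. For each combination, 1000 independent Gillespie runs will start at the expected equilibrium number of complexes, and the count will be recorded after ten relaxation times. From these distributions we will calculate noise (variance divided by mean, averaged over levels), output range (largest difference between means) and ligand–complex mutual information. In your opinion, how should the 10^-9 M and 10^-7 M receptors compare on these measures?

In 10 fL, 10^-8 M corresponds to about 60 molecules, so 60 receptors encounter roughly 60 to 6,000 ligands. The model has no adsorbing walls or side reactions, but binding itself depletes ligand. This matters mainly at the lowest level, where the 10^-9 M receptor forms about 44 complexes instead of 55. By the second level, 62 nM, it already forms 59. The 10^-7 M receptor climbs gradually from about 5 to 55. Gillespie runs that track free ligand capture this depletion automatically.

Finite sampling could distort the measures, particularly by inflating information. However, 1,000 runs per level over at most 61 output states give a bias of roughly 0.01 bit and errors in means of about 0.1 complex, far below the expected differences. Ten relaxation times also suffice to erase the fixed starting condition.

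The 10^-9 M receptor should therefore be less noisy but also less informative. Rough estimates are a noise of 0.01, a range of 16 complexes and 0.4 bit, against 0.25, 50 complexes and 1.5 bits for the 10^-7 M receptor. The tighter receptor is quiet because it is saturated, and it distinguishes little beyond the lowest concentration from all the others.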